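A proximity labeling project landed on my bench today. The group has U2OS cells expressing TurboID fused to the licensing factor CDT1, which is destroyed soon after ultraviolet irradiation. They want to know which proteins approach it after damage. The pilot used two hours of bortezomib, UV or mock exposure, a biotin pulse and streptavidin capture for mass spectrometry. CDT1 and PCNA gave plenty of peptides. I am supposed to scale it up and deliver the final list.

TurboID can label only what is near the bait in the living cell, so anything bortezomib does to the complex will carry into my list. A proteasome inhibitor can loosen one real association while boosting the bait and a familiar partner. Abundant PCNA thus says little about missing proteins, and dosing the mock sample equally cannot restore recruitment that the drug has suppressed.

My main comparison must be UV against mock without bortezomib. I will first follow CDT1 and labeled partners over time in drug-free cells, then place a brief biotin pulse early, while enough fusion remains. I can make up a low yield with extra plates.

If instrument time permits, I will run both bortezomib conditions alongside, since some neighbors may show up better there. I will subtract background and express each protein relative to recovered bait.

The precedent is a narrow one from co-immunoprecipitation of another protein, so only those four conditions can tell me whether CDT1 is affected. Absences from the pilot remain "not detected under proteasome inhibition" until retested.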